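Read a habitat model too quickly and you may decide that a plant avoids nearly everything. Merged land cover scores fall when their source maps disagree, so a species living in badly classified country seems to dislike forest, grassland and farmland alike.

Biochemists can similarly overestimate how much the proteasome, a protein shredder, rejoins its cuttings. Short test peptides give a higher share of rejoined products, probably because end pieces favour the reaction. In each case, an incidental feature has slipped into the number.

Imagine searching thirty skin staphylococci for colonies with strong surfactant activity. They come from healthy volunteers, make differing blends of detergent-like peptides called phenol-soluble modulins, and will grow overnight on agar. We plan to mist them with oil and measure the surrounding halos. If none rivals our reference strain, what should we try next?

A halo also carries something incidental, the ability to travel, and candidates lacking it will look feeble. Like map agreement or peptide length, mobility shifts the score unannounced. Poorly soluble modulins seem to remain near their source, so abandoning this collection could mean losing its best colony.

Before collecting more isolates, test these without making their surfactants cross agar, since a smaller halo can accompany the most active extract. Regrow them with the reference, and vortex each unsprayed colony in 500 µL of sterile water. Let 20 µL spread on Parafilm for one minute, and compare its width with drops of water and 1% SDS detergent. Call an isolate inactive only if both halo and drop are negative.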